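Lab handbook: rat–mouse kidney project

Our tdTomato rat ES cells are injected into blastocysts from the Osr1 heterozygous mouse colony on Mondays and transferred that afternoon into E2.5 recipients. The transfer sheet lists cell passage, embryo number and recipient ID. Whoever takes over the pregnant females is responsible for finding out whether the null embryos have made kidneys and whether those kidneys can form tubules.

1. Dissect on Friday of the following week, at E13.5. Embryos carrying enough rat cells for rescue are not expected to outlive E14.5.
2. Genotype each host and measure tdTomato-positive tail cells by flow cytometry, because the tail tracks rat contribution to the kidney.
3. Graph kidney count against that percentage for each genotype. Nulls need around 30–40%, so missing kidneys below this are uninformative. The figure is provisional, so check it against our litters.
4. Grow kidneys on filters for five to seven days before staining for tubules, since explants can keep developing after the embryo would have died.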